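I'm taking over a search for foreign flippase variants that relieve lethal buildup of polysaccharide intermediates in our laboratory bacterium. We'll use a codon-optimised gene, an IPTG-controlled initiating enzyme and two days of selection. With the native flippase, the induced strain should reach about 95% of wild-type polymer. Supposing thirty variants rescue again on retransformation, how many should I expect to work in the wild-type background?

Any forecast would rest on two end results, survival and yield, standing in for the rates beneath them. End results often level off long before those rates do. Cells that lose nine tenths of the receptor US28 keep about half its signal, probably because so little is needed to occupy the downstream machinery.

Here, colonies might form with barely enough transport. And if later steps limit polymer, 95% yield might conceal a much larger shortfall in precursor supply. I don't know that either is true, but both would make “nearly all thirty” too optimistic.

What is known is that such variants often fail at native initiation, even when the selection strain's output looks normal. That 5% gap belongs to the efficient flippase, and isn't the extra burden on my variants. I'll report the number as unknown, and prepare to lose most. To find out, I'll put all thirty at the native flippase locus in cells with native initiation, covered by an induced native flippase elsewhere. I'll compare colony counts and sizes with and without inducer, then require growth and polymer after deleting the covering copy.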